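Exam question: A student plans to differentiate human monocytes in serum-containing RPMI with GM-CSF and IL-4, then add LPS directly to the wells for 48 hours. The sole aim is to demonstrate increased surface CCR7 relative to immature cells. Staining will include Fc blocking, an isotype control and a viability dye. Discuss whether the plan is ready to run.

Model answer: Nonspecific antibody binding is the obvious concern with these cells, but the blocking and isotype control address it. A subtler feature is that the differentiation signal remains during maturation. Such overlap blunts a response when the earlier signal opposes the particular stimulus that follows. With TNF-α alone, IL-4 does so, reducing CCR7, migration and T cell stimulation. Because even 1 ng/mL lowers CCR7, those cultures need thorough washing and fresh medium with only GM-CSF and TNF-α.

This student, however, is using LPS, with which IL-4 has little or no effect on CCR7, the only outcome of interest. The plan is ready. The student should add LPS to the existing medium and stain 48 hours later.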